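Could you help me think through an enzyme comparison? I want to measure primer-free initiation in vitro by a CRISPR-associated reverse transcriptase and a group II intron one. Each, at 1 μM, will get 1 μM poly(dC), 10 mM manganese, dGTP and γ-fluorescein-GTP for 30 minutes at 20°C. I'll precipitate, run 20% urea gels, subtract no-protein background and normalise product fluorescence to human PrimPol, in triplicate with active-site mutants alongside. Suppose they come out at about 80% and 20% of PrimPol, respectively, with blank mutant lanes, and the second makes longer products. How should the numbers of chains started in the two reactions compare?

The γ-phosphate survives only on a chain's first nucleotide, because every later addition releases it in pyrophosphate. Each labelled chain therefore carries one fluorescein regardless of length, so longer products earn no extra signal. The blank mutant lanes tie that signal to the reverse transcriptase active sites.

Chains started with dGTP are invisible, and the very shortest products may escape precipitation, so you are counting recovered, GTP-initiated chains. Both reactions share the same nucleotide mix and workup, and the PrimPol normalisation cancels, leaving 80 divided by 20.

By this measure, the CRISPR-associated enzyme started about four times as many chains as the intron enzyme, with no length correction needed.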